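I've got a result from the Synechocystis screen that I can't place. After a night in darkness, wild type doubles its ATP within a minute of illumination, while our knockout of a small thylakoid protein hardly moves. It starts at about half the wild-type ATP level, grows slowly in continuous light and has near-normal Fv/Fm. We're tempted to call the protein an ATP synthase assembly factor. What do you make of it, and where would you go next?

It looks like a photophosphorylation defect, but calling it an assembly factor is premature. Fv/Fm reports only on PSII, and imperfectly in cyanobacteria. Low synthase abundance or activity is a reasonable first bet, but restricted electron flow, a proton leak or poor dark survival could look the same.

I'd go in this order:

- Repeat after only 10 to 20 minutes of darkness, measuring ADP too. A restored response points to overnight reserves or viability, so check glycogen and spot dilutions. A normal ATP/ADP ratio suggests a smaller adenylate pool.
- Confirm full segregation and start complementation at a neutral site, to exclude polarity and secondary mutations.
- Measure bicarbonate-supported oxygen evolution and P700 kinetics to check electron flow, remembering that a blocked synthase can slow it too.
- Follow the light-induced pH gradient with acridine orange. A strong, slowly relaxing gradient suggests a synthase defect, while a weak one suggests leakage or poor pumping.
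- Blot SDS and blue native gels for AtpB and an FO subunit, against a wild-type dilution series. Load by protein or cell number, since chlorophyll content may differ.

Less intact synthase with accumulating subcomplexes, rescued by complementation, would justify "required for assembly". For "assembly factor", I'd also want binding to subunits or intermediates, with absence from the mature enzyme. If the complex is intact and abundant, pursue regulation instead.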